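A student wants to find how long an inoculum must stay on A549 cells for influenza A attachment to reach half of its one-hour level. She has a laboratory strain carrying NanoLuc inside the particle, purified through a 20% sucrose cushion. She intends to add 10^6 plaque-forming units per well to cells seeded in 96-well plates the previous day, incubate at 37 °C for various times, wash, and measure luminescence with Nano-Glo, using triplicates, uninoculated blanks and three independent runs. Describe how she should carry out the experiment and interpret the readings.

I first wonder whether anything runs out. With roughly 20,000 cells per well, she has 50 infectious units per cell, perhaps 500 to 5,000 particles. A 50 µl inoculum stands about 1.5 mm deep, while virions diffusing at roughly 5 µm²/s travel only 0.2 mm in an hour. About a tenth can reach the cells, giving tens to hundreds each, against room for many thousands. I expect neither exhaustion nor saturation, but delivery will influence the timing.

Could the light come from nonspecific sticking? Uninoculated blanks would not show that. However, the cushion removes most free luciferase, a confluent monolayer covers the floor, and multivalent binding to abundant sialic acid should dominate after washing. Background would need to be a substantial fraction of the signal to move the halfway point much. I doubt it is, and sialidase-treated cells and inoculated cell-free wells would check.

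At 37 °C, virions also enter cells within roughly 10 to 20 minutes. Those virions did attach, though, so counting them after lysis suits her question. If the reporter is genetically encoded, new synthesis could inflate the last points, but it mostly comes later. A one-hour well with cycloheximide would confirm that.

I would have her add a fixed volume of prewarmed inoculum in BSA-containing medium to confluent cells, staggering additions so that exposures of 2, 5, 10, 15, 20, 30, 45 and 60 minutes end together. She should wash quickly three times with cold PBS, lyse in Nano-Glo and read within the linear range. After subtracting background, she should normalize each run to its 60-minute value and interpolate the 50% crossing without forcing a plateau. I expect roughly 15 to 30 minutes, between diffusion-limited and linear accumulation. That gives her the exposure time she wants, for stable attachment including internalized virus under these conditions, rather than an intrinsic receptor-binding rate.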